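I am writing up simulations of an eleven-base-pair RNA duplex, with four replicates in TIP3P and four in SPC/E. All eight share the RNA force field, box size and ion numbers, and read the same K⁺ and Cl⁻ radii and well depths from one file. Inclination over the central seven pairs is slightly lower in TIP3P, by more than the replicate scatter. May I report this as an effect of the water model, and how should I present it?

The usual approach is to compare the averages and credit the water, which misleads when each water brings its own ion parameters. In that case, stronger RNA binding by the SPC/E potassium can account for much of the shift. Your runs all use the same ion radii and well depths, so that cause is absent and there is nothing to swap. Go ahead with the ordinary comparison. Average each replicate, subtract the TIP3P mean from the SPC/E mean, and give the uncertainty from the replicate spread. Report it as a water-model effect for this duplex, force field and ion set.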